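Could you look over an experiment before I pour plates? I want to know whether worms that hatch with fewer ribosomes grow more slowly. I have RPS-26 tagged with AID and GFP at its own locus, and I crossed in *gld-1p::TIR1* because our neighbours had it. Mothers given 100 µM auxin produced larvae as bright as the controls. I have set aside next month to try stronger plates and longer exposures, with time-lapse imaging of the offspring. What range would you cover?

Cross in *sun-1p::TIR1*, which acts in the germline and early embryo, before trying any more doses. With *gld-1p*, even 1 mM can leave hatchlings unchanged, so that month could be wasted. Once both loci are homozygous, give L4 mothers 250 µM IAA for 24 hours at 25°C. Compare hatchling GFP per body area with untreated controls of that strain, aiming for 10-15% less. Measure growth off auxin about 2.5-6 hours after hatching, because the deficit fades during L1. Evidence on these drivers is limited, so let your hatchling fluorescence confirm the choice.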